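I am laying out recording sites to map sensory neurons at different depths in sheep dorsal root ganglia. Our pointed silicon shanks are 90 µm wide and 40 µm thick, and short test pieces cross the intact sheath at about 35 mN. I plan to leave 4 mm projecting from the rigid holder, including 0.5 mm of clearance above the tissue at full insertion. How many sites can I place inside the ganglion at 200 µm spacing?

A puncture reading like yours is the peak load reached while the sheath dimples and the entire shank is still outside the tissue. That load limits shank length, and therefore your site count.

Assuming a pinned tip (K = 0.7), your 4 mm shank appears to carry about 100 mN. A ganglion is rounded and mobile, however, so the point can slide or move with the tissue. Use the fixed-free factor, K = 2, and capacity is only about 13 mN.

First, find the longest permissible shank from L = (π/2)√(EI/F). With E = 169 GPa, F = 35 mN and I = width × thickness³/12, that is 2.4 mm. Next, add a separate margin. Designing for twice the force, for example, gives 1.7 mm. Subtracting clearance leaves 1.2 mm, or about six sites before allowing for the tip taper.

To reach deeper, thicken or rib the shank, remeasure F and keep K = 2. This guidance rests on limited excised-tissue work, so film insertions into fresh sheep ganglia before finalizing the layout.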